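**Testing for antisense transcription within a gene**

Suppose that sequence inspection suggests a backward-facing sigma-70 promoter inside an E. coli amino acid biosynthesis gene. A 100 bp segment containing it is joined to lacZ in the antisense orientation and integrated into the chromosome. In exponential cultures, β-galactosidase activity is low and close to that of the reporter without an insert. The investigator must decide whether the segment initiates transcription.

These two strains cannot settle the matter. Inserted DNA may interrupt read-through or destroy a cryptic promoter at the cloning junction, so the empty reporter can overstate the segment's background. A working promoter may merely restore the lost signal. This error is systematic and survives any amount of replication.

The proper reference is the segment itself, silenced by point mutation. Locate candidate −10 hexamers on each strand, preferably from mapped start sites. Substitute thymine for adenine at −11, or adenine for thymine at −7, sparing regulator sites and preserving length and junctions. Multiple promoters facing the reporter should be mutated individually and jointly. Only the joint mutant measures background, since silencing one promoter may release its neighbor.

Assay all strains together under identical conditions, then calculate:

Activity = mean(intact) − mean(fully silenced).

A reproducibly positive value indicates a promoter, even if the intact fusion never exceeds the empty reporter. Confirm it by in vitro transcription. With neither mutant nor transcript evidence, record weak activity as unresolved.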